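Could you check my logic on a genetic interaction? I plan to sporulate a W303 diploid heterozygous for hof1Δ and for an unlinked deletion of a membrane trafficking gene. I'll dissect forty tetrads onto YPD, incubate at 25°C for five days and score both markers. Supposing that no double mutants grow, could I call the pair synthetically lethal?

You would be reading meaning into missing colonies, with only a low temperature to protect a fragile parent genotype. A temperature that a mutant tolerates on one medium can be lethal on another, and then its absence says nothing about any added mutation. Here the hof1Δ single mutants would vanish along with the doubles, so even an irrelevant second gene could look like a lethal partner.

For unknown reasons, W303 hof1Δ spores die on YPD at 25°C, whereas most grow on synthetic glucose medium at that temperature. Dissect onto nonselective synthetic complete plates, including adenine, tryptophan, leucine, histidine and uracil. Allow roughly four to seven days at 25°C, and score markers on synthetic medium too. Claim synthetic lethality under those conditions only if both single mutants appear about as often as wild type while the doubles remain missing.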